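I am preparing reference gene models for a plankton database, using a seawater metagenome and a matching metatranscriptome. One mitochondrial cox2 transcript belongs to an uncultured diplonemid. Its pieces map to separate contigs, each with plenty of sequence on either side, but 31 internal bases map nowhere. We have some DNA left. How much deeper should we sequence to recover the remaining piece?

You may already have it. In several diplonemids, tightly packed A-to-I and C-to-U edits make module ends unrecognisable to ordinary mappers, and extra depth cannot fix that. Orient the two neighbouring contigs like the transcript and read about 45 bases beyond each match towards the gap. Compare without gaps, allowing DNA A to appear as cDNA G and DNA C as T. A fit across the stretch means longer existing modules, provided your DNA reads exclude strain variants. Editing differs among lineages, so if neither fits, search all contigs and raw reads equally tolerantly before sequencing more.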